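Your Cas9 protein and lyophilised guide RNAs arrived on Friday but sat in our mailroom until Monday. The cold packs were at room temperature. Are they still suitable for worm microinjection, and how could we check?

They are very likely still suitable. Lyophilised guide RNAs tolerate a weekend at room temperature well. Cas9 is the more sensitive component, but it generally keeps its activity for a few days at ordinary room temperature in glycerol storage buffer. I'd be more concerned if the parcel sat in the sun or by a heater, or if the solution is cloudy.

Put both at -20°C now, or as the labels specify. When you're ready, spin the guides down, resuspend them in nuclease-free buffer and keep aliquots at -80°C.

The quickest check is an in vitro digest, which takes about two hours once you have a PCR product:

- Use a purified 0.5 to 1 kb amplicon with the target off centre, so the fragments separate.
- Incubate about 1 pmol of Cas9 with 2 pmol of guide for 10 minutes at room temperature. If you have separate crRNA and tracrRNA, anneal them first.
- Add about 50 ng of amplicon, in a final 10 to 20 µl of Cas9 reaction buffer, and incubate for an hour at 37°C. Include a control without guide.
- Treat with proteinase K for 10 minutes at 56°C before running the gel, because Cas9 clings to cut DNA and can obscure the bands.

If most of the DNA is cut, go ahead and inject at your usual concentrations. If cutting is poor, test the new Cas9 with a proven guide, and the new guide with proven Cas9, to find which is at fault.

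You can also test directly in worms by injecting 10 to 15 young adults with a dpy-10 co-CRISPR mix. Rollers or dumpies among the F1 three to four days later confirm active Cas9, and including your own guide and template makes this a real editing attempt.

Keep the lot numbers and delivery dates, and report the delay to technical support now, in case you need to request a replacement.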